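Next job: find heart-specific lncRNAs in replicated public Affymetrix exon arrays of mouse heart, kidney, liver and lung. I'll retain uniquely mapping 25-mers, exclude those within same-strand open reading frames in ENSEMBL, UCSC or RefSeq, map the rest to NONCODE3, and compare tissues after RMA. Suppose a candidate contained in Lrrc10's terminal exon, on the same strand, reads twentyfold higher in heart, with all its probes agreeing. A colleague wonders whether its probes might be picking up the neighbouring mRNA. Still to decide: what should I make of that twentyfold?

The candidate lies inside Lrrc10's terminal exon on the same strand, and my filter removes only open reading frames. Untranslated sequence survives it, so these probes very probably sit in the mRNA's 3′ UTR. Lrrc10 is itself strongly heart-enriched, which readily explains twentyfold. Unique mapping and probe agreement offer no reassurance, since every probe would bind that same mRNA.

The colleague is right: I should read this as Lrrc10 expression and drop the candidate from the lncRNA list. I'll refilter against complete same-strand coding transcripts, including UTRs, and rerun RMA. Reinstating it would require evidence of a separate transcript, such as a distinct northern band or full-length reads with their own capped start.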